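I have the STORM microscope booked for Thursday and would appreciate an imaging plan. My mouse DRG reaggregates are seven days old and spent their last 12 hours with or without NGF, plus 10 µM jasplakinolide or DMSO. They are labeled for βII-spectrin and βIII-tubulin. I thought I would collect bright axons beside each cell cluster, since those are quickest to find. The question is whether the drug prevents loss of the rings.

Move outward, imaging single axons from roughly 3 mm beyond the cluster to 40 µm before their ends. Proximal axons can look disordered even when healthy, though evidence is sparse, so verify this in your controls.

Choose fields by tubulin. Picking bright spectrin would hide the empty stretches that this dose leaves among well-preserved rings. NGF removal instead weakens order while sparing coverage.

On Thursday, collect widefield images for occupancy (spectrin-positive length divided by tubulin centerline length) and STORM for autocorrelation amplitude (the 190 nm peak minus the 95 nm trough). Compare each separately across all four groups.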